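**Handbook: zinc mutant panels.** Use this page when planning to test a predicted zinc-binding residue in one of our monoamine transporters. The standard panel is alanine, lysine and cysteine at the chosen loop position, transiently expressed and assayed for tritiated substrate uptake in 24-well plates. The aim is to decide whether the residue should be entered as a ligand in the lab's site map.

1. Measure surface expression and basal uptake, because a defective transporter confounds interpretation.
2. Give 0–10 mM zinc chloride 5 minutes before substrate. Include wild type and a known-ligand mutant to show intact and disrupted responses.
3. Remove nonspecific counts, normalize to zinc-free wells and fit one or two components. This separates high-affinity from background inhibition. Log IC50 and maximal inhibition individually, since they can change independently.
4. Never assign a ligand from lysine or cysteine shifts, even with a stable simulation. Both reduce zinc potency severalfold in cells expressing the dopamine transporter, at a loop aspartate that tolerates alanine and probably does not reach zinc. Treat untested positions as open to the same error.
5. Check the distance to the metal in any zinc-bound experimental structure, because results differ from lab to lab. About 2–2.5 Å supports contact even with a silent alanine.
6. When alanine is silent and structural support is lacking, enter "unassigned", since the modelled loop could be wrong. Order alanine mutants of the other candidates and follow up those that weaken high-affinity inhibition.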